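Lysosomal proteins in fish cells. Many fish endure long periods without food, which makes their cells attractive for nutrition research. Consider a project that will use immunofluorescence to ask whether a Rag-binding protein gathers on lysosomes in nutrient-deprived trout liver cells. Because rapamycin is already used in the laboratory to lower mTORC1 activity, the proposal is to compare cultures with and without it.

That comparison measures only the response to rapamycin. Drugs and starvation can move a lysosomal protein in opposite directions: in cultured human cells, starvation recruits the AP-5/SPG11/SPG15 complex, and rapamycin or Torin1 displaces it. For another Rag partner in fish cells, assume neither agreement nor opposition.

Set up fed, drug-treated and starved cultures together. The human-cell conditions are the first thing to try, at the trout cells' normal growth temperature: 1 h in medium with 200 ng/ml rapamycin, or 1 h in PBS containing calcium and magnesium after three washes. Fix with 3% formaldehyde, permeabilize with 0.1% saponin, and stain for the protein alongside mTOR, identifying lysosomes with LAMP1 in parallel. Take unsaturated confocal images at fixed settings. Count puncta at one threshold in at least 20 cells per condition, with three replicates, and disregard overall brightness, which released protein can raise.

Agreement would remove the concern for this readout, while disagreement would mean neither treatment can replace the other. Answer the nutritional question by comparing the starved cultures with the fed ones.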